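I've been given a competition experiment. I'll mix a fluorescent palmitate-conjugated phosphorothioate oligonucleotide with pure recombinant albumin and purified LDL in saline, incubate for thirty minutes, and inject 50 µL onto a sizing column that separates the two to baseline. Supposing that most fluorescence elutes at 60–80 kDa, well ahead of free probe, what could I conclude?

I'd be naming a carrier from its position, which fails when two candidates are alike in size and the expected one absorbs both signals. In plasma that's a real danger. The 60–80 kDa peak can survive albumin's removal, possibly on histidine-rich glycoprotein, so carriers there need ranking by concentration over Kd.

My two candidates, though, are about 66 kDa and a few million daltons, and the column resolves them completely. Each position has one possible owner.

I could conclude that albumin carries most of the recovered conjugate under these conditions. I'll integrate the albumin, LDL and free-probe peaks, and report each as a share of the total, alongside the concentrations I mixed.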